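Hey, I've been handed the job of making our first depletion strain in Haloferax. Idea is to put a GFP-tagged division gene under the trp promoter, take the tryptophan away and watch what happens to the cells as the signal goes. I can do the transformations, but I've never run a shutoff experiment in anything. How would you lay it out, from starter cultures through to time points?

Grow the cells with just enough tryptophan to divide normally, wash it out, and follow parallel cultures with and without it for about 24 hours. First make sure the tagged gene is the only copy. Keep tryptophan present throughout construction, and confirm loss of the native allele by PCR, since Haloferax is polyploid. Use a background that makes its own tryptophan, such as H26 or H98, because a trpA deletion strain would simply starve.

Use Hv-Ca with any required supplements, as YPC contains tryptophan. Try 0.05, 0.1, 0.25, 0.5, 1 and 2 mM tryptophan and pick the lowest giving normal growth and shape, since excess protein delays depletion. If none works, the tag may be impairing function, so try the other terminus or deplete the untagged protein.

Start three cultures from separate colonies at 42 to 45°C, then dilute before stationary phase so they grow overnight to an OD600 of 0.2 to 0.4. In stationary cells, even mild induction of a stable, polymerizing fusion from a plasmid can leave single bright foci, probably aggregates, that persist through regrowth. Yours may not, but look before washing, and restart with less tryptophan or a younger starter if you see them. Spin at room temperature, wash twice in warm tryptophan-free medium, and resuspend at about 0.05. Split each and add tryptophan back to one half. Take the parent through the same steps for autofluorescence and normal shape, which itself changes with culture density.

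Sample at 0, 3, 6, 9, 12 and 24 hours. With doubling times of three to four hours, a stable protein needs ten or more hours to fall to a tenth. Dilute with warm medium to stay below OD 0.5, because depletion stalls when growth does and the promoter leaks in stationary phase. Each time, record OD, image on pads made with 18% salt water at fixed settings, and freeze a pellet for an anti-GFP blot, since free GFP can outlast the fusion.

Measure cell area, mean fluorescence and the fraction with rings. Judge depletion by intensity and the blot, since a little protein may still form faint rings or spots. Expect enlarging cells, and don't rely on OD, which can keep rising without division. If little changes, extend to 48 hours and check the blot for leaky expression. Finish by adding tryptophan back, as recovery is good evidence that depletion caused the defect.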